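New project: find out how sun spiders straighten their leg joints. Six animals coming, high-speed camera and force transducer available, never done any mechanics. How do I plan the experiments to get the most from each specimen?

Plan around separating elastic recoil, which is known in solifuge leg joints, from fluid pressure and muscle. Practise on cockroach legs first, and calibrate the transducer with small weights.

Film all six running soon after arrival, at 500 to 1,000 frames per second, as they often keep poorly. Then remove one leg at a time under carbon dioxide, using one animal as your pilot.

Keep each leg moist and work from least to most destructive. Film bending and release, then measure torque in ten-degree steps both ways, waiting a fixed 30 seconds each time. A detached leg may still hold fluid that bending pressurizes, mimicking a spring, so next vent the joint by cutting across both adjoining segments at mid-length, leaving the ends open. Repeat the measurements after venting, cutting the muscle tendons, and finally cutting the joint membrane. Recoil that survives venting is elastic, and the cut that abolishes it locates the spring. Preserve the legs to check for extensors.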